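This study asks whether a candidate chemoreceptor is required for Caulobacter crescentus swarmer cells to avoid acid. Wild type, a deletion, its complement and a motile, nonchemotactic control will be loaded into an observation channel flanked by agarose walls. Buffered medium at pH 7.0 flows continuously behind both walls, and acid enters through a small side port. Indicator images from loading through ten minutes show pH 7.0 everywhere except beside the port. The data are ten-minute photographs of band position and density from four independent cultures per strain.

The primary analysis will compare endpoint bands. Such endpoints can misidentify receptors when added acid lowers pH across a chamber, because behavior in acidified medium then becomes confounded with gradient sensing. Here the indicator images show a local gradient and a constant background for the entire exposure. The photographs therefore address the question, and no separate filming of the first seconds is planned.

An analyst unaware of genotype will subtract image background and measure cell density against distance from the port. The outcome will be density in a prespecified band region divided by density in a distant reference region. Each independent culture will contribute one value. Strains will be compared by one-way ANOVA, with planned contrasts of deletion against wild type and complement against deletion, reported with 95% confidence intervals. Swimming will be confirmed at loading.

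We will conclude that the receptor is required for acid avoidance under these conditions if deletion removes the band, complementation restores it and the nonchemotactic control stays uniform. We will make no claim of direct proton detection.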